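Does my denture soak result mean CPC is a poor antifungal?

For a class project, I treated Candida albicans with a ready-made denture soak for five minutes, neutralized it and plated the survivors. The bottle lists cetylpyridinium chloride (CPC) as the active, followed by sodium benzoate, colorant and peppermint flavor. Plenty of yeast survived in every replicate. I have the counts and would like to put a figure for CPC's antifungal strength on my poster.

Best answer: Your counts arise from every ingredient acting together, and some can hinder the active. Benzoate can markedly weaken CPC, so the soak may understate it. The evidence is slim and comes from virus work, so check with your yeast.

Compare the soak, pure CPC and CPC plus benzoate at the product's concentrations, keeping pH, soil and timing equal. Calculate log10(control count / treated count) for each. Pure CPC gives the figure you want, and reproducibly poorer killing with benzoate shows inhibition. Otherwise, label your figure as the soak's activity.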